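A genomicist would naturally assume that doubling a sample's sequencing reads doubles every gene's count, so that dividing by the total makes samples comparable. Many genes don't scale that way. After division they still depend on the total, and genes sharing that dependence can appear to work together.

A bat ecologist makes a similar bet, scoring torpor against skin temperature just before evening flight, when the animal ought to be warm. At cool sites it may still be cold. The threshold drops, and real torpor goes uncounted. Both researchers have relied on a reference without watching what it does.

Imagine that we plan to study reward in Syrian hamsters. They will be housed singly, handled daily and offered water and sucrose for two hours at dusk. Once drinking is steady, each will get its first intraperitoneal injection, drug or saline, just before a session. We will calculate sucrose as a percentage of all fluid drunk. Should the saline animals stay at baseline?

Here is another relative measurement, with a new procedure arriving just as we take it. If the procedure raises the reference, the score will sink by arithmetic alone. Total fluid now occupies the place of total reads or pre-flight temperature.

Those examples tell us where to look, but cannot tell us what animals drink. Male mice give us a lead: an unfamiliar injection raises their water intake, probably through stress, while sucrose intake hardly moves. Hamsters might do the same, in which case our controls would seem to lose interest in sugar.

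We should find out before using any drug. Measure both bottles over four uninjected sessions, correcting for drip, and then after saline. If water climbs, repeat the injections on consecutive days, since in mice the response lingers with alternate-day dosing and subsides with daily dosing. Successful habituation should show up as water intake back at baseline on injected days.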